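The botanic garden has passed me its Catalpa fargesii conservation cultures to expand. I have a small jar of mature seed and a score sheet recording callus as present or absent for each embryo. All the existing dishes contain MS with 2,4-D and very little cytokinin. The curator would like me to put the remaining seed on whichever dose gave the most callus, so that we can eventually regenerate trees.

Before spending scarce seed, I need to know what those ticks represent. Mature embryos of its close relative, Catalpa bungei, tend to make brown callus on such media, and it fails on subculture. I will rescore our dishes as green, yellow or brown and see what survives transfer.

I will also start a small batch in the dark on MS with 1.5 mg/L benzyladenine (BA) and 0.2 mg/L naphthaleneacetic acid (NAA). In C. bungei, one can expect compact green callus from around half the explants this way, and it is the source of later embryogenic tissue. Any I obtain will go under lights on DKW with 2.0 mg/L BA, 1.0 mg/L zeatin and 0.1 mg/L NAA. Yellow-green pieces will then return to MS with 1.5 mg/L BA, 0.2 mg/L zeatin and 0.1 mg/L NAA.

I am borrowing from narrow evidence in another tree, so healthy yellow callus stays in culture too. The rest of the jar can wait until one route gives embryos.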